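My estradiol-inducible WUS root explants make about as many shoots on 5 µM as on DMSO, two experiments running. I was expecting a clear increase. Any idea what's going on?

My best bet, if you're using standard shoot induction medium, is that the control is already near its ceiling. High cytokinin switches on endogenous WUS, leaving little for the transgene to add. Compare estradiol and DMSO at zero, a tenth and full cytokinin, including some roots without callus preculture. Score weekly, since WUS may change timing more than final numbers, and count embryo-like structures separately, because WUS can produce those, especially with auxin present.

The next possibility is failed induction, and it's the quickest to check. Run WUS qPCR on explants after 6 and 24 hours of treatment, comparing old estradiol, fresh estradiol and DMSO. If only fresh stock works, you have your answer. Add it to cooled medium and replate every three or four days. If neither works, suspect silencing, which is common in XVE lines, and try an earlier generation or independent lines.

The line could also leak enough WUS to boost shoots on DMSO, so compare it with wild type under each treatment. If WUS and shoot numbers are already higher on DMSO, the leak may be hiding your effect. Confirm with an independent, ideally tighter, line.

If induction is strong but reducing cytokinin reveals nothing, try 0.1 and 1 µM, or a pulse of two to four days started at different times, since strong or sustained WUS can keep tissue from developing into normal shoots. Germinate some seed on estradiol alongside as a cheap positive control, because a good line should give obviously abnormal seedlings.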